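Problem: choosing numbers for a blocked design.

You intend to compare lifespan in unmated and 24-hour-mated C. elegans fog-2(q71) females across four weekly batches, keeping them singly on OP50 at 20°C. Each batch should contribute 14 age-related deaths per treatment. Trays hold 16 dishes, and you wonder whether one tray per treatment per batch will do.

One tray will probably supply only six or seven such deaths. Vulval rupture claims over half of unmated females, and internal hatching kills about half of briefly mated ones, so assume that 40–45% die of old age. Dividing 14 by 0.40 gives 35 dishes.

Labs get differing results, so precede the first batch with about 30 females per treatment, followed together until death with causes recorded. Reserve three trays per treatment per batch, and fill them according to your measured rates, with some animals to spare.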